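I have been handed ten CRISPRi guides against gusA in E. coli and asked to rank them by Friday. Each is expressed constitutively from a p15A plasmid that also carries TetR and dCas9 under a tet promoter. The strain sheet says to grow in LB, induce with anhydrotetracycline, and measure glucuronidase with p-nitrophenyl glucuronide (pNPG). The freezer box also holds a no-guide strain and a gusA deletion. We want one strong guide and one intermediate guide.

First, could the inducer lower my readout by itself? That happens when dCas9 is under pBAD. The customary 0.2% arabinose holds GusA activity down, probably through catabolite repression, and leaves little range for ranking guides. With such a plasmid I would start without arabinose and rely on leaky dCas9.

This plasmid uses a tet promoter, though. Anhydrotetracycline is not a sugar and does not cause catabolite repression, and I am adding no sugar to the LB. I will induce as the sheet says.

1. I will grow selective overnight cultures of the ten guide strains and the no-guide strain, plus the deletion to show assay background.
2. I will dilute each 1:50 into LB with the appropriate antibiotic, our usual anhydrotetracycline dose, and 1 mM pNPG to switch on gusA. An extra no-guide culture without pNPG will give basal activity. All will grow for three hours at 37°C.
3. I will wash away the accumulated yellow product, record OD600, and permeabilize with SDS and chloroform. These guides also repress the downstream transporter gene, so intact cells would mix up uptake with enzyme activity.
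4. I will add 20 µL of cells to 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl at pH 7.5, then read absorbance at 405 nm every minute at 37°C.
5. From the linear stretch, I will calculate units as 1000 × absorbance change per minute / (0.02 mL × OD600).
6. After confirming that pNPG strongly raised no-guide activity, I will divide that induced activity by each guide's activity to get fold knockdown.

The largest reproducible ratio gives us our strong guide, and one from the middle of the range gives us the other.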